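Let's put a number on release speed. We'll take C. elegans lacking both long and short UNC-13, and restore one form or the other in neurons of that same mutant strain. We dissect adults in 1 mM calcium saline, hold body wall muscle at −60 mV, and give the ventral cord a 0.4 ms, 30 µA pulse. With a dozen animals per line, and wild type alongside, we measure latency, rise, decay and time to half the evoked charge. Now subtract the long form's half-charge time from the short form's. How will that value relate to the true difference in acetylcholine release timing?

The current you record is approximately the time course of vesicle fusion convolved with the muscle's response to one quantum. Each half-charge time therefore includes acetylcholine diffusion, receptor gating and clearance as well as release. Subtraction is useful to the extent that those contributions are shared.

Could the muscles respond at different speeds? Both lines have the same mutant background, the rescue is neuronal, and the saline and holding potential match. To mimic a difference of several milliseconds, the quantal response, which itself decays over roughly a few milliseconds, would have to change substantially, for example through a large shift towards the slower levamisole-sensitive receptors. Nothing here makes that likely, and the shapes of spontaneous events in the same recordings offer a direct check.

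The other consideration is that half-charge times are medians. Mean times add exactly under convolution, but medians need not. A pure delay carries through exactly, while a change in shape carries through approximately. As a rough illustration, with a 5 ms quantal decay, changing from instantaneous release to exponential release with a 5 ms time constant adds about 4.9 ms to the half-charge time. Mean release time has moved by 5 ms and median release time by 3.5 ms. The precise definition therefore affects the number, while preserving its sign and scale.

Your subtraction should be a good approximate measure of the true difference in release timing, because the shared muscle response largely cancels. I would expect a positive value, with the short form releasing more slowly. Use the same time origin and integration window for both lines, and report it as the difference in half-charge time. Latency, rise and decay will show how much reflects a later start and how much reflects more prolonged release.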